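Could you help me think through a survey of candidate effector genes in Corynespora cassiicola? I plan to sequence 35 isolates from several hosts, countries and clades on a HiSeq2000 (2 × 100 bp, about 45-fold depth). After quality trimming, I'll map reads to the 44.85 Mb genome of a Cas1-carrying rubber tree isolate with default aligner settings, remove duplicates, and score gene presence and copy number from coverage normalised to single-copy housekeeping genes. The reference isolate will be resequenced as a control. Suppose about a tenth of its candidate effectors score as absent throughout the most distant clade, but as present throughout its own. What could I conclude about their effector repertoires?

You could conclude that those genes are either missing or substantially diverged in the distant clade, but you could not yet say that it lacks them or has a smaller repertoire.

Coverage measures how many reads align to the reference allele. With 100 bp reads and default settings, alignment falls off once divergence reaches roughly 5 to 15 percent, depending on the aligner, and sooner around indels. Effectors are often short and among the fastest evolving fungal genes, so a tenth of them could plausibly pass that limit in the most distant clade. Real gain and loss is also common in effectors, and both explanations predict exactly your pattern.

Your controls cannot separate them. The resequenced reference matches itself, and conserved housekeeping genes will map well even when effectors do not. Greater depth will not rescue reads that are too different to align. Partial mapping will also lower copy number estimates, and effectors unique to the distant clade will be invisible altogether.

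Your existing reads should resolve most cases. Assemble each isolate de novo, search the assemblies with the effector proteins using tBLASTn, and examine the corresponding loci. An intact homolog between the same neighbours indicates a divergent allele, whereas a contig joining both flanks without the gene, with no match elsewhere, supports true absence. Use PCR from conserved flanks for important loci that assemble poorly, and predict effectors in every assembly before comparing repertoire sizes.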